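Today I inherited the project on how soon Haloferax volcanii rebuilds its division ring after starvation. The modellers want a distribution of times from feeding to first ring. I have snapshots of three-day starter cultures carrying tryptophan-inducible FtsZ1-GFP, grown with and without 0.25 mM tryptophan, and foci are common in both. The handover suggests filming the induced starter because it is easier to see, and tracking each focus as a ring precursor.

The induced starter has been making a stable, polymerizing protein for three days straight. Even that mild dose can leave one large, persistent focus, probably an inclusion body. If I wait for those objects to become rings, I could hand the modellers a delay created by the reporter.

Finding foci in both starters does not validate them. Stationary leak can mark just as many cells, but with several small spots about a tenth as bright. I will check number, size and background-subtracted intensity using common, unsaturated settings.

After confirming that the strain has trpA, I will grow starters without tryptophan. At dilution, I will leave one portion uninduced and give others doses up to 0.25 mM. Images at 0, 6, 12 and 18 hours, including the old induced condition, will show which foci clear. Leak spots should yield to rings and be gone in roughly 12 hours, although that timing is only loosely established.

Then I will film at short intervals with the lowest dose that shows rings without lasting bright foci, and time the appearance of the midcell ring itself.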